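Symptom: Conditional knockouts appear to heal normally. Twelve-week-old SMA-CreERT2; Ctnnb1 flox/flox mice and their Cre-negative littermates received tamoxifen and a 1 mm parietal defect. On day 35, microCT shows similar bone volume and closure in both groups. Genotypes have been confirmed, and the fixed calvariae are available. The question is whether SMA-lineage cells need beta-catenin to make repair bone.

About three fifths of the new bone in these defects forms against the dura, where SMA-CreERT2 hardly recombines. Even halving the remainder lowers total new bone by only a fifth, and old bone in the scan dilutes that further.

Make site-specific histology your primary readout. On H&E sections through the defect center, use the cement line to trace three new bone areas: above the old outer cortex, beyond the cut edge and beneath the inner cortex. Average each per mouse. Test genotype at the outer surface and edge, after confirming reporter labeling there under your deletion tamoxifen schedule.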